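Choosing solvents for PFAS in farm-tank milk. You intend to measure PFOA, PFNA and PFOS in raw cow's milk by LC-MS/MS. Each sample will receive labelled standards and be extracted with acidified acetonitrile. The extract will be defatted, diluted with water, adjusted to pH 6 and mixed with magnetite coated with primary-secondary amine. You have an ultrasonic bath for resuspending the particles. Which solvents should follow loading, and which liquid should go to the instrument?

The usual weak anion-exchange routine discards an organic wash and collects ammoniated methanol, but sonicating these particles in that wash throws PFAS away. Acetone, acetonitrile and methanol, even acidified methanol, all release long-chain PFAS without base.

Use plain acetone as the eluent. Separate the loaded particles magnetically and sonicate them in 2 mL for 30 seconds. Remove them, filter the acetone through 0.22 µm nylon, evaporate it and redissolve in 200 µL of methanol. Avoid fluoropolymers, and include blanks and spiked milk in every batch.

Expect corrected recoveries of about 80–120%. These do not prove complete release, which is not established, because standards added before extraction compensate for losses.

If your sequence differs, run spiked milk and a blank, keep every fraction including the loading supernatant, and add labelled standards only after collection. Compare each fraction with the spike, allowing for the share of extract loaded. Trace any large missing or unbound amount first. Analyse any other wash or basic eluate that holds much, and otherwise inject only the acetone fraction.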